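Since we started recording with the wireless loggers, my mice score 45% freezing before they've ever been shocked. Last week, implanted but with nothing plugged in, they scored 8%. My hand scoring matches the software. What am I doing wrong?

Most likely the logger's weight is keeping them still. Even adult males may prop it on the floor or wall, nose down or head tilted, so resting and freezing look alike to both you and the software. Film from the side to check.

Weigh the whole assembly, including battery, implant and cement. Go as light as possible, mounted low and centered, since even the usual limit of about 10% of body weight may be too much. Habituation may help: try a matched dummy in the home cage, 30 to 60 minutes daily for about five days.

The next suspect is the restraint needed to plug it in. Practice attachment daily and allow 20 to 30 minutes of home cage recovery before recording, longer if you use isoflurane. Less likely, the powered logger has an LED or whine that bothers them, so disable or cover any lights.

To separate these, run a few mice after a mock attachment, with the logger off, and with it on. Stillness after mock attachment implicates handling, stillness that starts with the unpowered logger implicates weight, and stillness only when powered implicates light or sound. Use a neutral arena so the conditioning box doesn't become aversive or overly familiar.

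Hold off on shocks until baseline is back around 10 to 15% and posture stays normal for a full session. If a week of habituation doesn't get you there, move to a smaller battery or a counterbalanced tether. If propping persists, measure freezing in a separate cohort without loggers and align your recordings to the tones.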